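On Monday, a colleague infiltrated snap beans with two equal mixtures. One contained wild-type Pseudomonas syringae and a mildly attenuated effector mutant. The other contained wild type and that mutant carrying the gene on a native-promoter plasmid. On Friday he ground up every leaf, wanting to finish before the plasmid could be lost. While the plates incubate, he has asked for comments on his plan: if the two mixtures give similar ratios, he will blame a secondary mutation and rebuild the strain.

The competitions are the right ones, but similar ratios on Friday's plates would not justify rebuilding anything. With a subtle effector defect, a working plasmid may do nothing detectable at four days and little at seven, yet appear to restore fitness by fourteen. Using the native promoter does not rule out this delay.

He should repeat the infiltration at 5 × 10⁴ CFU/ml with enough beans for all three dates, declaring day 14 the main test in advance. Each date needs both mixtures, with at least three replicates in each of three runs. Plasmid loss can be measured by patching recovered colonies onto selective agar, and an empty-vector control will expose effects of the backbone.

For each sample, he should divide the output strain ratio by the input ratio and take the logarithm. Is the mutant still below zero? Is the complemented strain significantly above it? Does that strain's confidence interval sit closely around zero? Three affirmative answers support full rescue.

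This schedule has been examined for very few effectors, so he should confirm that day 14 falls well into his own population plateau.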